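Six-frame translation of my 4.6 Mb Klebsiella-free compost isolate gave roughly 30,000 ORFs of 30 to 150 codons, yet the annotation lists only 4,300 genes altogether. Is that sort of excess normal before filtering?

Yes, that is normal. Three of the 64 codons are stops, so in random sequence at 50% GC, about a quarter of the stretches between stops reach 30 codons. Six frames of a 4.6 Mb genome therefore give tens of thousands of short ORFs by chance, with the exact number depending on GC content and whether you require a start codon. Your 4,300 annotated genes fit the usual bacterial density of about one per kilobase.

Most of the excess lies in the alternative frames or on the opposite strand of real genes. To narrow it down, I would collapse ORFs sharing a stop codon, set aside those substantially overlapping annotated genes, and favour those with an ATG, GTG or TTG start and a ribosome binding site roughly 5 to 10 bases upstream. Allow short overlaps, which are common in operons.

Then rank the survivors by conservation in related species, using RNAcode to look for a coding pattern of substitutions. SmORFinder is a useful second opinion, and ribosome profiling or proteomics gives the strongest evidence. Expect tens to perhaps a few hundred credible additions. Run your annotated small genes through the start site and conservation filters too, so you can see how many real ones you would lose.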